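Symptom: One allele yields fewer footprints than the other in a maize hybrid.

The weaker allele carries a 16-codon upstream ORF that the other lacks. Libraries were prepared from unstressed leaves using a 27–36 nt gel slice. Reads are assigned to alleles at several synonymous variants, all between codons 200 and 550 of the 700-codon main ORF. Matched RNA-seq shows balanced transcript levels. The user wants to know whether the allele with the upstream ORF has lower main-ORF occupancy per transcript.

Assessment: The standard allelic comparison applies. A narrow slice is a concern when density on a short upstream ORF is itself compared with density on a long ORF. It removes 21–25 nt footprints from ribosomes with unfilled A-sites, which may be overrepresented around starts, stops and leaders. That pattern is not seen consistently across labs, and anyone making that comparison should check it with a 20–38 nt library.

Here, every counted read comes from matching positions deep within the main ORF, in the same lysate. Neither side of the ratio includes the upstream ORF, a start or a stop, so the loss should affect both alleles alike.

Action: Align reads to both parental sequences to avoid favoring the reference allele. Sum the footprints for each allele across the variants, and divide the allelic footprint ratio by the allelic RNA ratio. Confirm that the direction agrees among variants and biological replicates. If it does, report lower main-ORF occupancy per transcript for that allele. The existing libraries are adequate, and no size correction is needed.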